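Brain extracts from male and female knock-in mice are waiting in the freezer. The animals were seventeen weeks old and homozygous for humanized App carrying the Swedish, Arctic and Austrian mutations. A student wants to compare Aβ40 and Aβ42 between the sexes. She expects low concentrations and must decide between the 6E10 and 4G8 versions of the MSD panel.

Dilute identical pooled extracts on both kits and keep whichever quantifies reliably furthest, starting with 4G8 if buying only one.

In the linear range, signal = background + kC, where C is concentration and k is response. With background noise σ, the detection limit is roughly 3σ/k. Arctic alters the 4G8 epitope and may reduce k, but accessibility, peptide forms and σ also differ between kits. Epitope position therefore cannot rank them. Indeed, limited evidence favors 4G8 here.

Readings may still be fC, with f unknown. A shared f cancels in ratios, whereas absolute concentrations require Arctic calibrators.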